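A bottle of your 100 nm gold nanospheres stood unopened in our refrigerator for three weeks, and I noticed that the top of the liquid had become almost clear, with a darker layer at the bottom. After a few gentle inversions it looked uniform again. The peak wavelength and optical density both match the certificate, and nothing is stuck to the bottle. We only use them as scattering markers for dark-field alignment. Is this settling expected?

Yes, this is completely normal for 100 nm gold, and your bottle is fine to use. Gold is so dense that particles this size sink several millimetres a day, which is enough to clear the top of the liquid over three weeks.

Easy redispersion, with the peak and optical density matching the certificate, shows that the particles simply settled. Aggregation would give a broader or red-shifted peak, a lower optical density, or dark specks that won't mix back in.

For routine use, a few habits help:

- Invert the bottle gently about ten times before each withdrawal, so that the concentration stays consistent.
- Keep it at 2 to 8 °C, away from the refrigerator's back wall, because freezing causes irreversible aggregation.
- Take a working aliquot with a clean tip, and make any dilutions in ultrapure water, since salt can clump the particles.

In dark field, single spheres should appear as similarly bright green-yellow to yellow spots, depending on the medium. An occasional brighter, redder spot is usually a small cluster and won't affect alignment. To save preparing a sample each time, let a diluted drop sit on a poly-L-lysine coverslip for ten minutes, then rinse, dry, mount and seal it as a reusable alignment slide.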